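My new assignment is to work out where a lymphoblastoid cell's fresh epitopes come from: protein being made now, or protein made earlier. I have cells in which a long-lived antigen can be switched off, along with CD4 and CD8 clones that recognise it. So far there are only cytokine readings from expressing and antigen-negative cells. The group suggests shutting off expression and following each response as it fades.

A lingering response could mean either durable old complexes or continuing supply. To separate them I must empty the surface. Switching expression on instead would bury class II replenishment under days of accumulation.

Can acid clear class II as well? It can, given 20 minutes on ice at pH 3.1 in 0.131 M citric acid and 0.066 M Na2HPO4, and the cells can go on presenting.

So I will strip PBS-washed batches at switch-off and 48 hours afterwards, then neutralise, wash and reculture with unstripped companions. Samples from time zero onwards need fixing (10 minutes, 1% paraformaldehyde), quenching (10 minutes, 0.2 M glycine) and washing before a nonsaturating interferon-gamma assay. I will subtract antigen-negative background and express stripped responses as fractions of unstripped ones.

I expect transient class I recovery after the early strip and little after the late one. Late class II recovery would point to stored protein. This rests on very few antigens, so I will first confirm complete initial loss, survival and responses to added peptide.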